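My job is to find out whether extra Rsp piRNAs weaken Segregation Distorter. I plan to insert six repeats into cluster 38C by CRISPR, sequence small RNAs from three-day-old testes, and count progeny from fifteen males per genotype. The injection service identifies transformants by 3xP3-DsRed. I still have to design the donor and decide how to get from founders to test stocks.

Whatever identifies the founders will stay beside my repeats unless I arrange otherwise. That means adding a powerful promoter to a locus I'm relying on to behave normally. Changing how a region is transcribed may change what becomes of its RNA, even while plenty accumulates. With 3xP3 there, I could see extra Rsp reads and undiminished drive, and abandon a correct hypothesis.

So a marked insertion can pass the sequencing check and still give a false negative. The evidence comes from just one cluster, and the explanation is conjecture, but the precaution is cheap at the design stage.

I'll put loxP on either side of DsRed, with the repeats outside. Once the insertion is validated, I'll cross Cre in, pick nonfluorescent flies, cross Cre out, and check the product by PCR. That allele gets sequenced and scored beside its marked and parental versions before I believe any null. For a second line of evidence I'll try boosting native Rsp RNAs through Kipferl knockout, which I'll count only if replicate testis libraries from my assayed genotype show the small RNAs rising.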